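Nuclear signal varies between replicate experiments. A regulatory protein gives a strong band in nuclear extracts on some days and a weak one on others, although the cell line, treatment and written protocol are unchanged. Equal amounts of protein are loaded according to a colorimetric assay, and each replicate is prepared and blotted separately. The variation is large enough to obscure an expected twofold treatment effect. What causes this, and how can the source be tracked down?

The likeliest cause is inconsistent nuclear extraction, compounded by comparing separate blots. Equal total protein does not guarantee equal nuclear content, and transfer and exposure alone can produce twofold differences.

First, rerun the existing extracts together on one gel, with a dilution series to check linearity. Stain for total protein and probe for the target, a soluble nuclear marker such as TBP, and tubulin. The pattern should point to one of these causes:

1. Fractionation varies. Weak lanes with more tubulin indicate cytoplasmic carryover diluting the extract, so standardise cell number and detergent time, check lysis under a microscope and wash the nuclei. Keep washes brief and identical, since loosely bound regulators can leak out while nuclear markers stay put. Low TBP without extra tubulin suggests poor extraction, often because leftover buffer dilutes the salt. Drain pellets fully and extract for 30 minutes at a fixed buffer-to-pellet ratio, with about 0.4 M final NaCl.
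2. Measurement varies. If the differences vanish on one gel, blotting was responsible, so include a pooled reference on every blot. Uneven total staining implicates the protein assay, since DTT interferes with BCA and detergents with Bradford. Use a compatible assay with buffer-matched standards.
3. The cultures vary. If the markers are steady but the target fluctuates, suspect confluence, passage or time since feeding. Fix these and the harvest timing, as many regulators respond to serum and handling within minutes.
4. The protein degrades. Smaller bands or smearing call for fresh inhibitors, colder and faster handling, and single-use aliquots at −80°C.

If the answer remains unclear, split one harvest into three independent preps, keeping whole-cell, cytoplasmic, wash, nuclear and final pellet samples. Disagreement between these preps is technical, and loading equal cell equivalents shows where the protein went. Leakage varies between proteins and labs, so check matched cultures by immunofluorescence. Suspect it if the target looks nuclear but blots mostly in the cytoplasm or washes.

For the real experiment, process control and treated samples together and analyse paired log ratios from at least four replicates. If salt extraction stays erratic, dissolve washed nuclei directly in SDS buffer and sonicate, or measure nuclear intensity by immunofluorescence. For persistent leakage, try holding the protein in place by treating intact cells with the cleavable crosslinker DSP (1 mM in PBS, 30 minutes, then quench with Tris), alongside a no-DSP control. Dissolve those nuclei in hot SDS buffer with DTT to release it.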